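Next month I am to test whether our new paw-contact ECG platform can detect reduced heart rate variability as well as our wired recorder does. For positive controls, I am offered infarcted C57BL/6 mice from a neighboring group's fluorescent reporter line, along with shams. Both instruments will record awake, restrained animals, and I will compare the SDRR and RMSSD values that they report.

An infarct doesn't lower variability in every mouse strain. In restrained MerCreMer mice, C57BL/6 values scarcely shift, while C57BL/6 × 129/Sv values fall about 60–80% below unoperated levels. If these reporter mice stay flat too, I'll have no positive control. Other labs' findings are mixed, so I'll first compare infarcted and sham animals on the wired recorder, for ten minutes on day 7. A clear drop qualifies them for the platform test. Without one, given proven infarcts and enough mice, I'll pilot infarcted and sham F1 hybrids, expecting only about half of those ligated to survive.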